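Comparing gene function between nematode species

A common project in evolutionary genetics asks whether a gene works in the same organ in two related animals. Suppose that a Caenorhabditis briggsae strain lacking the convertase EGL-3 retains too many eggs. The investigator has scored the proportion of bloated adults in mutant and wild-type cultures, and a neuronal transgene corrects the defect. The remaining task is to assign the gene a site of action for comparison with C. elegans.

Delete the endogenous gene separately in each tissue that expresses it, and score egg retention again. This locates the requirement, whereas rescue identifies only a sufficient source. Then compare single-copy neuronal, intestinal and muscle transgenes against non-transgenic siblings.

The distinction matters because a convertase, possibly by being secreted, sometimes works from tissues with no detectable substrate. For insulin-dependent dauer arrest in C. elegans, intestine can equal or outperform neurons. Support is narrow, however, and findings vary unexplainably among laboratories, with other phenotypes responding only to expression in specific neurons. Each species and trait therefore needs its own test.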